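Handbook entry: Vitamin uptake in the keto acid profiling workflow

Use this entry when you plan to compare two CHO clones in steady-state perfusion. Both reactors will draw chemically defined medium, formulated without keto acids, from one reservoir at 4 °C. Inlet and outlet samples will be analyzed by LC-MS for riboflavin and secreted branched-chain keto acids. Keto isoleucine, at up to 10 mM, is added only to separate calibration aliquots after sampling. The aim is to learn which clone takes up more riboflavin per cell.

The usual calculation gives both cultures one inlet concentration, which overstates uptake if either medium holds less than that. This can happen when keto isoleucine is a medium ingredient: at 10 mM, it can cut the riboflavin signal of refrigerated, cell-free CHO medium by roughly two-thirds. In this workflow it goes only into calibration aliquots, so the addition reaches neither the cultures nor the samples read for riboflavin.

1. Measure riboflavin in the shared inlet medium on each sampling day. One value, Cin, serves both clones because they share a supply.
2. Record each reactor's outlet riboflavin (Cout), perfusion rate (D) and viable cell density (Xv), since these can differ between cultures.
3. Hold cell-free medium under culture conditions to estimate its riboflavin loss rate, r. Ordinary loss in a warm vessel should not be credited to cells.
4. Calculate q = [D × (Cin − Cout) − r]/Xv, which puts both clones on a per-cell basis.

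Compare the clones using the common inlet value, and leave the medium as it is.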